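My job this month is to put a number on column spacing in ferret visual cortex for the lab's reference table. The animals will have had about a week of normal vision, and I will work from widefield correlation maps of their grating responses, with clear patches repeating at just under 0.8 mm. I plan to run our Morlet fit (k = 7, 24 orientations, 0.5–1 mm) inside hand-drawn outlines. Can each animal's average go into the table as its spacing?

These maps arise because columns with similar tuning respond together, so each seed correlates with regularly spaced patches, whose period the wavelet picks up. The fit misleads when correlation is widespread and patchless, as in evoked interneuron maps around eye opening, since even a uniform map returns about 0.9 mm. My ferrets, though, will have a week of vision and obvious patches just under 0.8 mm apart. With these settings, such maps are known to separate from the uniform value. I will fit as planned and enter the averages as column spacings.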